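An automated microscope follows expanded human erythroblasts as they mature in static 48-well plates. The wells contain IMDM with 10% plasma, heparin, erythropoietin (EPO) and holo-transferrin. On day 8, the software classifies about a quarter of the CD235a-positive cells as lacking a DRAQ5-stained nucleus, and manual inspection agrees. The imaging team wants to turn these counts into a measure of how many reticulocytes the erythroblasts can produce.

Seeding S erythroblasts gives N viable cells, of which a fraction f are enucleated. Yield is therefore Y = N × f ÷ S, excluding extruded nuclei under about 7 µm.

Both N and f depend on the surrounding nutrients and salts. These come mostly from the basal medium, so 10% plasma leaves IMDM far from blood composition. In human plasma-like medium (HPLM), expect f to reach half or more by day 8, with N rising too. Because the terms multiply, even perfect imaging can understate achievable yield twofold or more.

It follows that estimating capacity requires varying the base. Divide cells from at least three donors between IMDM and HPLM at equal density. Give both 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, which suffice in HPLM. Feed on days 3 and 6, calculate Y on day 8, and verify with cytospins.

This also tests the advantage locally, which matters because its evidence comes from one laboratory. Until then, label the existing value as day 8 enucleation in IMDM, probably limited by the medium.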